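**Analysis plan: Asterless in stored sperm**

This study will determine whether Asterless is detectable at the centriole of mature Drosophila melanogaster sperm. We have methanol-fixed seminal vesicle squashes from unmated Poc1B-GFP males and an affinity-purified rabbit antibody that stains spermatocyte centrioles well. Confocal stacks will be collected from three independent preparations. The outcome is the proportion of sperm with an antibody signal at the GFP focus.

**Detection.** Only slides developed with an anti-rabbit VHH nanobody or chicken IgY conjugate will enter the analysis. Conventional goat and donkey IgG secondaries usually label this region in the absence of primary, so an overlap score would count their binding as Asterless.

**Acceptance of a run.** Every preparation will include mature sperm exposed to the conjugate alone, with the same overnight incubation at 4 °C, washes and acquisition settings. Signal at the nuclear base will disqualify the run and prompt a change of dilution or reagent. We require this each time because the evidence favoring VHH and IgY is qualitative and narrow. Immature germ cells will not serve as negatives, since they can lack the unwanted binding.

**Scoring.** A blinded observer will locate centrioles by GFP and record antibody signal as present or absent. Proportions will be reported separately for anti-Asterless, matched nonimmune rabbit IgG and conjugate alone.

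**Interpretation.** We will claim retention only if both controls are blank and fluorescently tagged Asterless confirms the location. Absent signal will be reported as not detected.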